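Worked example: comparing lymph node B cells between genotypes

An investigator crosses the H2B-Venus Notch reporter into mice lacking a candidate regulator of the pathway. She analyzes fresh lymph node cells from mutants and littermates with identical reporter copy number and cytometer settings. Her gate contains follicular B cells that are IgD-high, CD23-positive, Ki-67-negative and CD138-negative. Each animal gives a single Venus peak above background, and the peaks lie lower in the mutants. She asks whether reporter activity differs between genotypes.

Histone-linked fluorescence reflects both how much reporter a cell has made and how much it has kept. A comparison of brightness is therefore informative when retention is similar between groups. That condition becomes doubtful during plasma cell differentiation, when cells with more CD138 are more often dim even at equal division number. Marginal zone cells also need care, since about half are dim despite high Hes1.

The cells in this example are resting follicular cells, which retain the reporter. They are neither cycling nor becoming plasmablasts, and their histograms contain no separate dim population. The ordinary analysis applies.

For each mouse, take the median Venus intensity and subtract the median of identically gated cells from a reporter-negative animal. Compare these values between genotypes, treating each mouse as one replicate, and report the difference with its confidence interval. There is no need for division matching or separate founder cultures. A consistent decrease supports lower accumulated Notch reporter activity in the mutants, although a stable protein cannot reveal exactly when the difference arose.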